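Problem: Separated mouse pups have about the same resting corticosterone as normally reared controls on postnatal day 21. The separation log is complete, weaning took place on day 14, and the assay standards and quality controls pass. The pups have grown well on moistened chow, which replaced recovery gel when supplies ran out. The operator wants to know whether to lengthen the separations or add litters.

Check the feeding change first. Normal values are expected on complete chow and do not show that the procedure failed. Recovery gel that is low in protein and lacks vitamins can, when fed alone, reduce weight and raise corticosterone, perhaps through malnutrition. Extra litters cannot recover an effect that has disappeared. Either keep chow and consider measuring stress reactivity, or restore the original gel with humane growth endpoints and report combined separation and nutritional stress. Evidence is limited, so confirm by running both diets beside controls, with several litters each.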